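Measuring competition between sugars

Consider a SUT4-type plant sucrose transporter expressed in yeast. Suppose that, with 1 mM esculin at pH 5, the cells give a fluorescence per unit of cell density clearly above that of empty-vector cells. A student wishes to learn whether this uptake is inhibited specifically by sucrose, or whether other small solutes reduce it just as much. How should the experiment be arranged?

The first choice is the concentration of esculin. A working, low-affinity transporter can remain at background at 1 mM, as is known for potato StSUT4 in yeast. The best starting point in that case is 8 mM at pH 5, checked once against 1 mM because results are not consistent between laboratories. Here, however, the cells already stand clearly above empty vector at 1 mM. There is no false negative to rescue, and the student can use the ordinary concentration.

Esculin is dissolved fully at 1 mM in 25 mM phosphate or citrate buffer at pH 5, and high calcium is avoided. Four versions of this solution are prepared. One has no addition, and the others contain 20 mM sucrose, 20 mM glucose or 20 mM sorbitol. Glucose tests the effect of a different sugar, while sorbitol tests the osmotic effect of added solute.

Pellets of the transporter strain and the empty-vector strain are resuspended in 200 µL of each solution and shaken at 30 °C for 60 minutes. The cells are collected at 1,300 × g for five minutes and washed twice in 200 µL of phosphate buffer, so that dye in the medium does not contribute to the reading. They are then resuspended, and fluorescence is measured at 454 nm with excitation at 367 nm. Every value is divided by OD600 and compared with that of empty-vector cells given the same treatment.

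Specific competition appears as a much larger fall with sucrose than with either control. As a rough guide, sucrose removes about half of the signal, and glucose or sorbitol about a tenth. Similar falls with all three would suggest a general effect of added solute.

The student should therefore run the competition at 1 mM esculin and judge specificity by how far the effect of sucrose exceeds that of the controls.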